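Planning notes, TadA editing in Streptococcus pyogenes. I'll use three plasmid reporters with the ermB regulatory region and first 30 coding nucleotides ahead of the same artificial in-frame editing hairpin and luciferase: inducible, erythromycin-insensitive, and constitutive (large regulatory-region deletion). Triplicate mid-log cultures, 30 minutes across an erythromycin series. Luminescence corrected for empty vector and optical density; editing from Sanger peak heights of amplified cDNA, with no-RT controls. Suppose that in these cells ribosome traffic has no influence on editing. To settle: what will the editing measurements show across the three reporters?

TadA recognises a small stem-loop resembling the anticodon arm of its tRNA substrate. All three reporters carry the same hairpin, so if ribosome traffic has no influence, a difference needs another cause.

The large deletion could change folding around the editing site. To matter, however, it would have to create or remove a pairing strong enough to compete with a short, local hairpin that forms as soon as it is transcribed. The deletion lies upstream and the immediate flanks are unchanged, so this is unlikely. It would also appear as an offset in the constitutive reporter without drug, rather than as a trend following induction.

Erythromycin could also prolong transcript lifetime through ribosome stalling, giving TadA more time. That would itself be an indirect influence of ribosome traffic, which the supposition excludes, although half-lives would be worth measuring if a real experiment showed an upward drift.

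The expected result is approximately the same edited fraction in all three reporters, flat across the erythromycin series within Sanger precision of roughly a few percentage points. Luminescence will differ, rising with subinhibitory erythromycin for the inducible reporter, remaining uninduced for the insensitive one and starting high for the constitutive one, then falling wherever the drug inhibits translation generally. Editing will not track those differences.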